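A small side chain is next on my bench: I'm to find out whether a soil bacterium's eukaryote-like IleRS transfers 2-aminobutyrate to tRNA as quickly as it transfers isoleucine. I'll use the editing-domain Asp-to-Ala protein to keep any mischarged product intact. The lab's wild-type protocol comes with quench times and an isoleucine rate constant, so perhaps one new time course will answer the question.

One curve won't do, though. If aminobutyrate came out a few times slower than the protocol's value, I couldn't say why. This substitution costs certain IleRSs a factor of three to four in steady-state isoleucine charging, and transfer is known to drop about 3.5-fold in one enzyme of this very group. Ours may or may not follow it, and a turnover assay won't tell me, because other steps contribute.

So I need isoleucine on the mutant itself. I'll preincubate 20–30 μM enzyme, 5 mM isoleucine, 8 mM ATP and 0.008 units/μl inorganic pyrophosphatase for 5 min at 30 °C, mix with limiting labelled tRNA, quench and fit an exponential. Wild type goes alongside with the same tRNA. Then I'll double the mutant until extra enzyme makes no difference.

Matching rates let me keep the protocol's times. Otherwise I'll try expanding them by the fold slowdown. Aminobutyrate will need its own concentration check and possibly later samples.

I'll thaw enough mutant for both substrates and report their ratio for that protein.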